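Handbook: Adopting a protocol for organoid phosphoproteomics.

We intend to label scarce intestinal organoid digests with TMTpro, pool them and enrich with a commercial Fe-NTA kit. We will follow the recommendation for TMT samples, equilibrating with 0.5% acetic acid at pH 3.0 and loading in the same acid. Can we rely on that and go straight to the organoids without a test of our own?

1. Measure recovery first, comparing TMTpro-labeled standards added before and after enrichment of a spare labeled digest. TMT phosphopeptides can escape Fe3+-NTA, and the milder load is only the first remedy to try. Its suitability for six-plex TMT on silica tips may not extend to your tag and kit.
2. Test the kit's buffer alongside, since specificity and reporter ratios can look fine despite losses.
3. Keep the kit's buffer if it loses little. Otherwise, use 0.5% acetic acid if it recovers more with acceptable specificity, and budget organoids from that recovery.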